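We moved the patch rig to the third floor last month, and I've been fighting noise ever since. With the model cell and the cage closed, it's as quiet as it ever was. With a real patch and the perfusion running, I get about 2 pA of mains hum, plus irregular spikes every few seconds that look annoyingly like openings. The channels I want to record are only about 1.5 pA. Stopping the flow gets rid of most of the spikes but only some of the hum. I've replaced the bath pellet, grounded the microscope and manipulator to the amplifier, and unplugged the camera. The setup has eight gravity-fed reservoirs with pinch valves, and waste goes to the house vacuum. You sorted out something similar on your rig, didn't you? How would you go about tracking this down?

I don't have a rig of my own, but this sounds like perfusion, with drips or suction causing the spikes and saline-filled tubing carrying hum into the cage. With a pipette sealed against Sylgard in the bath, disconnect all lines outside the chamber, then reconnect them individually.

- Test suction first, since the house vacuum may differ upstairs. Add a bleed valve, bevel the outlet for steady sipping, and ground the waste trap.
- Bring the reservoirs inside the cage or shield them with grounded foil, and drain unused lines. A drip chamber near the bath breaks the conducting path.
- Unplug the valve controller. If that helps, ground the valve bodies to the amplifier.

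If hum persists without tubing, look for salt creep or spills under the chamber. Meanwhile, you can record in a static bath with the lines withdrawn.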